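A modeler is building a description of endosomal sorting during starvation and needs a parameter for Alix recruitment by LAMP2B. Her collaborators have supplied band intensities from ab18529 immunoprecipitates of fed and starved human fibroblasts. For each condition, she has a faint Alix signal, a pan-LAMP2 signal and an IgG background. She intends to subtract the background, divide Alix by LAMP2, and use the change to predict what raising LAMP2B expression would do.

Consider what enters her ratio. The beads hold an amount B of LAMP2B, but ab18529 can also retain a sizable amount A of LAMP2A, which associates with Alix and CD63. Let x and y be the Alix bound per unit of LAMP2A and LAMP2B, respectively. Pan-LAMP2 detection counts both isoforms, so approximately

R = (xA + yB)/(A + B) = fx + (1 − f)y,

where f = A/(A + B). Her model needs y. Yet even when y is zero, R equals fx and moves whenever starvation alters f or x. Subtracting IgG leaves that term intact, so she could predict an effect for the wrong isoform.

R can be trusted to represent y only when f is negligible. Her collaborators should therefore blot both eluates for LAMP2A with ab18528. No standard value of f can be borrowed, because the existing evidence is sparse and qualitative.

If LAMP2A appears, they should force f to zero with an exon 9A knockout and repeat both conditions, checking the inputs for LAMP2B and Alix. She should fit the parameter only to signal that remains there and disappears in LAMP2B-null cells. Meanwhile, y is undetermined.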